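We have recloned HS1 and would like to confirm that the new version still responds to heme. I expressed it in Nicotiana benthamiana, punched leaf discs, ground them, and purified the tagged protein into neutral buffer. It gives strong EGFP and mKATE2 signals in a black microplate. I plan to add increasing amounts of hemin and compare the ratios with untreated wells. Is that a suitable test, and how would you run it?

Your sensor is purified protein in solution, so added hemin reaches it directly. Hemin becomes a doubtful control when intact leaf discs are bathed in it without surfactant. There even a cytosolic sensor may not respond, probably because uptake is poor. Your wells have no cuticle, wall or membrane to cross, so go ahead with the titration.

1. Dissolve hemin freshly in DMSO and protect it from light. Make working dilutions just before use, because it aggregates in water.
2. Put the same amount of sensor in every well, using a low concentration that still reads well above background.
3. Add a twofold hemin series running from well below the sensor concentration to several times above it. Include a zero, keep DMSO equal throughout, and prepare triplicates.
4. Make matching blanks without protein. If you have the original HS1 protein, titrate it on the same plate.
5. Incubate in the dark and read both channels at fixed settings until the signals settle.
6. Subtract the blanks, divide EGFP by mKATE2, and divide each ratio by that of the vehicle wells.
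7. Plot this against added hemin, extending the series if it has not leveled off.

A working sensor gives a ratio that falls toward a plateau, with EGFP quenched much more than mKATE2. If both channels keep dropping at high doses, check whether hemin is absorbing the light. A flat curve here is a real reason to examine the hemin stock and the protein, including whether it purified with heme already bound.

Should you later move to living leaves, raise heme with 5-aminolevulinic acid and lower it with gabaculine, reading the cytosol, plastids or mitochondria, as nuclei scarcely react. Findings on hemin in tissue are mixed, so compare it with the precursor at that stage. Your present assay needs neither reagent.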